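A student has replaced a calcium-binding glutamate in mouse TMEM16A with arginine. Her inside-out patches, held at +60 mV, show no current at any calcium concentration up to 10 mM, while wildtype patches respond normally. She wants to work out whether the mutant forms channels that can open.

Patch current arises as I = N × i × Po, the product of channel number, unitary current and open probability. Since Po = Pmax/[1 + (EC50/c)^h], with Hill coefficient h, an EC50 far above concentration c mimics N = 0. Testing for channels therefore requires the activator least affected by the mutation, which wildtype potency cannot identify. Strontium deteriorates alongside calcium. Cadmium, although 1,000-fold weaker than calcium on wildtype, generally retains millimolar potency without any introduced cysteine. Finish each recording with 10 mM chelator-free CdCl₂. Reversible current, absent from untransfected patches, establishes N > 0. Silence settles nothing.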